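A detector recognises one small feature of its target, and anything that doesn't present that feature goes uncounted.

Food microbiologists tracing a Listeria strain often screen isolates by PCR for a gene that marks its lineage. Yet nearly identical members of the clone can lack that gene, probably because mobile DNA has deleted it. Discard the negatives and you discard true matches.

Virologists infer that papillomavirus has integrated into a chromosome when a short stretch of its DNA loses PCR signal. If the viral circle breaks elsewhere, that stretch survives and the integration is missed. Both assays take one local feature as the test for a varied class.

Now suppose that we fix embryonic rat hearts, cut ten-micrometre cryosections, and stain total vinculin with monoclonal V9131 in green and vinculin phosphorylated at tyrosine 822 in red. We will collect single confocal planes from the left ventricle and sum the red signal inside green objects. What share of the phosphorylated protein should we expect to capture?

Once again, a single feature decides membership of a whole class, so variants that don't display it will be scored as absent. The monoclonal's binding site is our marker gene, and phosphorylated vinculin may be our unmarked isolate, although nothing need be deleted. Our sum could fall far short.

In developing mouse heart, pY822 lies mainly in cytoplasmic puncta that V9131 and V4505 fail to label, possibly because a change of conformation hides their sites. For rat embryos, capturing only a minority is therefore a suspicion to test. Outline whole cardiomyocytes with alpha-actinin, set thresholds from negative controls, and measure red signal both inside and outside the green objects. Then check the unmatched signal: if genuine, it should fade after phosphatase treatment and appear with a second phospho-antibody. Non-phosphorylatable Y822F tissue would be a stronger control, if available. Until you know that the monoclonal sees this pool, do not require red to overlap green.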